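Mutating a lipid-binding pocket is meant to reveal whether lipid holds a protein on a membrane. For the scaffold TKS5, the customary double mutation also breaks an association with a membrane protein. Recruitment vanishes, whereas a single mutation removing just lipid binding barely dents it.

Then there's fly Robo3, where domains are exchanged in the hope of preventing receptor cleavage. Cleavage persists, nobody knows why, and a helper that boosts surface display no longer binds. With either protein, the heavy-handed variant can make the wrong function look essential.

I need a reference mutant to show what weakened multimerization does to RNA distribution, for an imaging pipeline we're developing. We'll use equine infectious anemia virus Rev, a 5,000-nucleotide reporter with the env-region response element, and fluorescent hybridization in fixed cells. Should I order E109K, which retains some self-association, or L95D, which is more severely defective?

Severity is tempting, but a stronger phenotype may just be several failures added together, since activities share structure. Where TKS5 and Robo3 lose partners that position them, L95D loses nuclear localization. It fails even on RNAs that tolerate poor multimerization, so my pipeline would learn to call misplaced Rev an assembly defect.

I'll order E109K, which localizes normally and should be clearly impaired at this length, and confirm its location by staining. It must be lysine, as alanine leaves activity intact. Should I need a harsher reference, I'll use L95D with a C-terminal SV40 nuclear localization signal, accepting incomplete rescue. Either reference will hold only for this reporter, because shorter transcripts tend to need multimerization less.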